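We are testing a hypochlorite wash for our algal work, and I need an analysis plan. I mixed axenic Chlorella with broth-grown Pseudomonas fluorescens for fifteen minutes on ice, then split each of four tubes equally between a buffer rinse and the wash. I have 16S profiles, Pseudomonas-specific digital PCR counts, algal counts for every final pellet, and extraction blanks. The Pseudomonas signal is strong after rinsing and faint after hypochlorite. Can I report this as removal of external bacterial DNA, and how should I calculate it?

Yes, you can. A drop after bleach is ambiguous when a bacterium might live inside the alga, because the loss could then reflect damaged internal DNA or removal of an endosymbiont's extracellular stage. You added free-living bacteria to bacteria-free, walled algae for fifteen minutes on ice. There is no internal population to consider, so use the ordinary comparison.

1. Check the extraction blanks and confirm that the digital PCR counts lie within the assay's quantifiable range. Dilute and rerun any saturated samples. If a washed sample falls below the quantification limit, use that limit and report removal as a minimum.

2. Convert each result to total Pseudomonas copies in the pellet, allowing for template volume, dilution and elution volume. Use these counts for the calculation, because read percentages also depend on what else was amplified, including chloroplast DNA.

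3. Divide by the number of algal cells in that pellet. This prevents algae lost during handling from being counted as successful cleaning.

4. For each original tube, calculate the fraction remaining as washed copies per cell divided by rinsed copies per cell. Percentage removal is 100 × (1 − fraction remaining), and log reduction is −log10(fraction remaining).

5. Show all four paired results, with the mean log reduction and its standard deviation. Treat the tubes as your replicates, and average any repeated PCR wells within each sample first.

6. Report the result as removal of amplifiable external Pseudomonas DNA beyond that achieved by rinsing. Include the hypochlorite concentration, contact time, temperature and number of rinses so that others can repeat it.

Describe the material as freshly attached cells, since established biofilms may be harder to clean. You can write this up from the measurements you already have, without imaging to establish where the bacteria were.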